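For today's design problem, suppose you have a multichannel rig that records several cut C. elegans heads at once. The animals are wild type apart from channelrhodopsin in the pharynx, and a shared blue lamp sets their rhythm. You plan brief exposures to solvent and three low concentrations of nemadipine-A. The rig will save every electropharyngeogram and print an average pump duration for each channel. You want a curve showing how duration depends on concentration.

Before you draw that curve, ask which spikes the rig uses. Ordinarily it times E, the onset of contraction, to R, the repolarization of the corpus. Film intact wild-type worms paced at 1 Hz, and nemadipine-A makes their contractions about a third longer. Yet in cut heads given a brief, lower dose, E-to-R can show no significant change. You could draw a flat curve for an active drug.

Why? One possibility is that the extra time comes after R, since the terminal bulb repolarizes later, at a small spike we call little r. Limited evidence suggests that measuring to little r catches the lengthening. Weak treatment, few animals or automated scoring might also explain the miss. Results differ from lab to lab, so you will check your own recordings.

Set the lamp to 1 Hz, with pulses of 10 or 35 ms. Don't speed up to collect more pumps, because fast pacing shrinks the effect. Export the raw traces, hide the concentrations, and throw away the first five pumps from each head.

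Now comes the step that matters most. Mark E, R and little r by hand on the very same pumps. Little r is often indistinct, and when it is, write down that it is missing. Never put R in its place. Report the fraction you could score at every concentration. Then average E-to-R and R-to-r within each animal, and compare against solvent with two-sided tests.

If little r is often unreadable or the estimate is noisy, confine your claim to E-to-R or film the grinder. For filming, immobilize intact worms on 10% agarose with polystyrene beads, record at 20 frames per second, and average many contractions on a kymograph, allowing for poorer drug access.

With readable traces, let R-to-r decide. If it changes, plot E-to-r beside E-to-R. If it holds steady, keep the E-to-R curve. If neither interval changes, extend your series to stronger or longer treatments.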